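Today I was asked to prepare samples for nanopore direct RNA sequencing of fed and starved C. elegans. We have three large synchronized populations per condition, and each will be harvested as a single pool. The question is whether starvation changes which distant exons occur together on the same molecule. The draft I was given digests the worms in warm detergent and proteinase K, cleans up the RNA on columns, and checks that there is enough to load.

Having enough RNA will not tell me whether distant exons are still joined. That warm digestion can fragment transcripts without lowering recovery, and neither pooling nor column cleanup protects against it. Since these reads start at the poly(A) end, each break hides everything upstream. I will drop the incubation and bead-mill whole worms directly in guanidine buffer before purification, which should give comparable amounts of essentially intact RNA. Settings for pellets this large need piloting, so I will check a spare sample by capillary electrophoresis before committing a flow cell.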